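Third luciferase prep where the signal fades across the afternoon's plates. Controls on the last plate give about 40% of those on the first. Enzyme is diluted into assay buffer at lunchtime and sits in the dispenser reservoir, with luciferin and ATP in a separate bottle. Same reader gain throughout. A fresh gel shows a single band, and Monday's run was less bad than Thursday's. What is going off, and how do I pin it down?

Most likely the diluted luciferase is losing activity in the reservoir, through warmth and adsorption, neither of which shows on a gel. A warmer room or longer wait could explain Thursday. Next comes the luciferin and ATP bottle, especially if it sits in the light or one batch lasts all week. Less likely is temperature drift in the plates or reader.

At the end of the next run, hand pipette four combinations onto one plate, using old or freshly diluted enzyme with old or freshly made substrate, all at the same temperature. Whichever fresh component restores the signal identifies the culprit. If fresh with fresh is also low, check the reader temperature and your stocks. If old with old is fine by hand, look at the dispenser lines and the delay before reading.

For the enzyme, add 1 mg/mL BSA, 10% glycerol and 1 mM fresh DTT if the assay allows, keep it chilled, and dilute a new portion every hour or so. Let each portion reach assay temperature before use, and flush out whatever has stood in the tubing. For the substrate, thaw single-use aliquots daily and wrap the bottle in foil.

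Meanwhile, normalise each plate to its own controls. I wouldn't make a fourth prep, since the protein starts each run working.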